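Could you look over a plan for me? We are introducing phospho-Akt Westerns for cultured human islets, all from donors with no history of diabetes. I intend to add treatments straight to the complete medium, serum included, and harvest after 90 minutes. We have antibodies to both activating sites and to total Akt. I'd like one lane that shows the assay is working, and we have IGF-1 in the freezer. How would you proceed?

Begin with four conditions: vehicle, IGF-1, the insulin sensitizer MSDC-0160, and both together. In cultures like yours, IGF-1 alone can leave Thr308 and Ser473 near baseline, while the pair raises both. Labs get differing results, so see what your own islets do. Pilot doses by the rise at both sites, divide phospho-Akt by total Akt, and compare within each of several donors.

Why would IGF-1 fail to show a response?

That is unknown. Persistent mTOR/S6K1 feedback may block signaling, which fits the fact that MSDC-0160 lowers phospho-S6. Alternatively, serum and the islets' insulin may already stimulate the pathway, or an early peak may have faded. The drug also activates AMPK and binds a mitochondrial target, so a rescue proves no mechanism.

Confirm that LY294002 pretreatment abolishes any rise, and try a brief IGF-1 pulse after serum starvation with its own vehicle. Wherever IGF-1 works reproducibly alone, use it alone. If nothing responds, test the ligand and blot in responsive cells. If only the pair works, make that your control lane.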